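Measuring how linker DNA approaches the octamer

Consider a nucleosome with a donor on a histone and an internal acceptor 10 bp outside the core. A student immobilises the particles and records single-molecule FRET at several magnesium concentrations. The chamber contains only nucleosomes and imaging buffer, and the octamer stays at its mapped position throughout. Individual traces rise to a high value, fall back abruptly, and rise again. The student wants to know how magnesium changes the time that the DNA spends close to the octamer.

These traces can be analysed as ordinary opening and closing of the DNA arm.

Similar signals require more care when a remodeller draws labelled linker DNA into the core. There, the dye may impede sliding and cause failed attempts, and enzyme binding alone may produce rises and resets. Evidence for such obstruction is sparse and differs between laboratories, so users of sliding assays should check their own labelled and unlabelled substrates on a gel. In the present experiment, no enzyme is present and the octamer does not move. The dye therefore stays on the linker, and neither complication arises.

Select a single donor labelling class and remove blinking and bleaching events. Fit a two-state model, then collect the dwell times in each state. If their distributions are single exponentials, the opening rate is the reciprocal of the mean high-FRET dwell, and the closing rate is the reciprocal of the mean low-FRET dwell. Plot both rates and the fraction of time spent closed against magnesium concentration, noting that events shorter than a frame may be missed.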